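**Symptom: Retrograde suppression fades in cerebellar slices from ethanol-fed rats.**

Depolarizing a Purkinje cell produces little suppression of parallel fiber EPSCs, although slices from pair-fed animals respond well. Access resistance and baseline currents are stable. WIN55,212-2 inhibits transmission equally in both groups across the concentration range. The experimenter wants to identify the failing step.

**Possible cause:** CB1 may still be at fault. High-efficacy agonists can produce normal curves at impaired synapses, probably through receptor reserve.

**Action:** Challenge both groups with 2-AG, to bypass production, and THC, whose partial agonism reveals losses sooner. Begin around 0.1–10 µM and 0.01–1 µM, respectively. These are culture ranges, and slices may need more to plateau. Use 0.1 Hz stimulation, including for WIN, as faster rates weaken THC's inhibition. Plot 100 × (1 − drug amplitude/baseline amplitude) and compare logistic EC50s and maxima.

**Reading the outcome:**

- If both drugs are weaker, report reduced CB1 function, leaving receptor number open. Assess specificity with the A1 agonists capadenoson (30 nM) and cyclopentyladenosine (10 nM).
- Whenever 2-AG is weaker, retry a submaximal concentration in 1 µM JZL184, confirming that retrograde suppression lengthens. A lasting deficit argues against faster breakdown.
- If all three cannabinoids work normally, investigate endocannabinoid supply.

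**Caution:** This advice rests on sparse culture evidence, and findings elsewhere vary. Verify it in your slices with interleaved controls.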